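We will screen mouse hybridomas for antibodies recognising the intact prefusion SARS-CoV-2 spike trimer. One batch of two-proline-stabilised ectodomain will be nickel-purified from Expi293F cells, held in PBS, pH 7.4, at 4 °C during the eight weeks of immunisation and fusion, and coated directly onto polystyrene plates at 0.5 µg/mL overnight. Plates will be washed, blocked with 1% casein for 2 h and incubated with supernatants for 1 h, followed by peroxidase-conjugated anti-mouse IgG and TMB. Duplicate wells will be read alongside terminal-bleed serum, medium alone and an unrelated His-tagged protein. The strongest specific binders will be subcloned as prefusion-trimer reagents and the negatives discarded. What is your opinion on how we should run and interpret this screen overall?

Suppose we finish with strong, specific clones that barely bind native spike, although the serum was positive and both negative controls were clean. Where could we have gone wrong? Polyclonal serum binds folded and unfolded spike, and the His-tagged control only exposes tag binders and stickiness. Nothing on our plate tells us that the antigen is still a prefusion trimer.

That takes us back to the fridge. The two prolines hinder the postfusion transition, but this ectodomain remains cold-sensitive. At 4 °C and pH 7.4, it loses much of its ordered trimer structure over days to weeks, often without an obvious change on SDS-PAGE. After eight weeks, substantial damage is likely. If we boost from the same tube, we also immunise against the damaged form, making the serum look all the more reassuring.

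Direct adsorption to polystyrene can distort the protein further. Alone, that would usually leave many native epitopes, but here it compounds the storage damage. Antibodies to robust individual domains will still score, as will those to normally buried surfaces, while those needing an intact trimer may read weak or negative and be thrown away.

As written, then, we would get spike binders without establishing prefusion-trimer recognition, and we could discard the clones we most want. We should snap-freeze single-use aliquots at −80 °C straight after purification and thaw them fresh for each immunisation and screen. A few hours at 37 °C can partly restore cold-stored material, but we would need to verify that by negative-stain electron microscopy or a known quaternary-epitope antibody. We should capture the trimer through its tag at room temperature, include that antibody as a control, and confirm hits on cell-surface spike, with counterscreens against denatured spike and isolated domains. Until then, we keep the negatives frozen.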